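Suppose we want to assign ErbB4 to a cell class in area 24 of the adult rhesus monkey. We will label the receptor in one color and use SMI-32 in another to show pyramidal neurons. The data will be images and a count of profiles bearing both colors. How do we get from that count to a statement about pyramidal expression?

Require both pyramidal shape and an independent marker before calling sparse overlap pyramidal. The rule follows from what enters the count.

SMI-32 binds neurofilament H. In areas 24 and 46, it labels pyramidal neurons and also dendrites of some large multipolar ErbB4 cells. Thus, total overlap = pyramidal profiles + multipolar profiles + unidentified processes. A small total can arise with the first term at zero. The multipolar cells' frequency isn't established, so there is no standard correction to subtract.

The terms differ in form, which suggests tracing dendrites confocally in search of a pyramidal soma and dominant apical dendrite. Isolated processes stay unclassified. This is practicable, but has not been shown to outperform other tests.

Form can deceive, however. Although the multipolar cells are probably interneurons, they could be atypical or obliquely cut excitatory neurons. Hence we need another marker. Stain one series with mouse SMI-32 at 1:2000 and rabbit anti-ErbB4 mAb-10 at 3 µg/ml, and another with rabbit anti-neurogranin at 1:2000 and mouse anti-ErbB4 mAb-77 at 3 µg/ml. In area 24, expect detectable overlap only in the first. Because the second samples different cells, misses some principal neurons and stains ErbB4 less strongly, it cannot prove absence. Confirm that it reveals the large cells, or try one ErbB4 antibody and protocol throughout, with markers from another host.

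Neither test positively identifies an interneuron. For that, add third-host anti-GAD67 to the first pairing, with single stains for bleed-through and nearby cells of both classes as controls. Inhibitory terminals encircle pyramidal somata, so only internal signal in single planes earns the name "interneuron" and removal from the count. Parvalbumin discriminates less well, occurring in some pyramidal cells. Absent GAD67, or no recurring overlap, leaves identity open.

Many clearly pyramidal cells labeled by a knockout-validated antibody establish the first term directly. Otherwise, write "pyramidal" when shape and neurogranin both support it, "unresolved" when just one does, and "multipolar neurons" when neither does.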